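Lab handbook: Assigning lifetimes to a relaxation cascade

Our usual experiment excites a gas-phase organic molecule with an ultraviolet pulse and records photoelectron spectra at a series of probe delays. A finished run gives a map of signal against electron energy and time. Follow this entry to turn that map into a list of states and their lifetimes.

1. Calculate every candidate state's configuration and remove its excited electron. This identifies the cation state it reaches, because ionization usually preserves the hole.
2. Subtract the gap between those two states, at the excited state's geometry, from the probe energy. A negative or marginal remainder means even a long-lived intermediate could escape your fit.
3. Scrutinize triplets lacking a low-lying singlet counterpart, because visible singlets cannot vouch for them.
4. For doubtful states, arrange extreme-ultraviolet probing or transient absorption, because finer delays cannot reveal what the probe cannot ionize.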